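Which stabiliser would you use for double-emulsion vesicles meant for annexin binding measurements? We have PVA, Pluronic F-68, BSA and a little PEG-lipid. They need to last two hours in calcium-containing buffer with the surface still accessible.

I'd use Pluronic F-68, in the outer phase only, and keep it low when measuring. It stabilises the double emulsion well, but some stays in the bilayer after washing. Start with a small batch at 1 to 2% w/v. With octanol and no glycerol, percent levels, including the customary 5%, can burst vesicles as the solvent separates. This varies between labs, so check dye retention. If they burst, try 0.1% in salt-free sugar solutions, since salt can stall separation. Once the solvent has separated, exchange gently into calcium-free buffer until the F-68 is below about 0.1%. Sucrose inside helps the vesicles settle.

Measure in osmotically matched HEPES and NaCl at pH 7.4, adding about 2 mM calcium last. Avoid phosphate, which precipitates calcium, and keep the vesicles sparse, with 10 to 20 mol% PS, to limit clumping.

The others each have a place:

1. BSA is best for coating the chamber, since calcium makes PS vesicles rupture on bare glass. Use 1 to 2 mg/mL for 30 minutes, then rinse.
2. PEG-lipid is the fallback if vesicles aggregate. Stay at 0.5 to 1 mol%, because it won't wash off and higher levels can hinder binding.
3. PVA at 1 to 2% is useful inside if shells break during production. Outside, it is harder to remove.

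Before the real experiment, do a two-hour trial with labelled annexin and a PS-free control. If an extra wash increases binding, residual stabiliser is still interfering.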